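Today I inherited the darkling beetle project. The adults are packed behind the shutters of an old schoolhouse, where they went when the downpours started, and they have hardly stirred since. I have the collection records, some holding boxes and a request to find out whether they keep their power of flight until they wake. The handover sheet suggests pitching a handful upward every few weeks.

Suppose I pitch them and they all fall. I could not tell whether they were unable to fly or simply unmoved by being thrown, and I might declare a perfectly capable population flightless. I need something that still matters to a dormant beetle.

They went behind those shutters to stay dry, so wetness is my best candidate. A damp floor alone would let them walk off, which means I need an island.

I'll centre an earthen tile in a plastic tray and fill until it is half covered, with the top wet and water on all sides. About 20 beetles, taken at random, will go on it. I'll write down how many fly, stay or end up in the water, then report fliers over the total every month until after they wake.

This has only qualitative backing from one tropical species, so I'll rehearse with dormant animals first, timing takeoffs to choose a generous fixed cutoff. If nothing flies, I'll check the arrangement with active beetles when I can get them and try another escape stimulus. I won't say their muscles have wasted unless I dissect them.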